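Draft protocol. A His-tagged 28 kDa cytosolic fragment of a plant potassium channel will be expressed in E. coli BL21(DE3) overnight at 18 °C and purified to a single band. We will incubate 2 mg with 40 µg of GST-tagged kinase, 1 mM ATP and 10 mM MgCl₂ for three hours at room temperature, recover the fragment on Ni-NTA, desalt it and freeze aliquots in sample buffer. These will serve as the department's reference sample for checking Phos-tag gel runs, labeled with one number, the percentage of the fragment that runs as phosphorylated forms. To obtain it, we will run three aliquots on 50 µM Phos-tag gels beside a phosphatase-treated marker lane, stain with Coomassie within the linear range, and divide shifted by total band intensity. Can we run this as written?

My first question is whether the kinase will finish the job, since some molecules may leave the reaction untouched and others may carry several phosphates. That would matter if you were labeling the sample as fully phosphorylated or quoting phosphates per molecule. You are measuring the fraction that shifts, though, so a mixture is acceptable, and having both shifted and unshifted bands is useful for checking a gel. ATP should not run short either. You have about 71 nmol of fragment, and an assumed 1 mL reaction would hold 1,000 nmol of ATP.

Next I wonder what travels with the fragment. The kinase is only 2% of its mass to begin with, has no His tag, and should mostly wash through the Ni-NTA. The ATP, magnesium, salt and imidazole that might distort the lanes are removed by washing and desalting. The resin could conceivably recover some forms better than others, but you assign the number afterward, so it describes what is actually in the tubes. Once denatured and frozen, the fragment should keep its phosphates, as the usual serine and threonine modifications are stable under those conditions.

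In the gel, each molecule is slowed according to how its phosphates engage the immobilized metal complex, and some phosphorylated form might barely move from the parent band. That could make your number differ from the true chemical occupancy, but your label says what runs as phosphorylated, which is what colleagues will compare. The phosphatase-treated lane locates the unshifted position and shows whether the slower bands depend on phosphate. Finally, every form is the same polypeptide and should bind Coomassie about equally, and staining directly within the linear range avoids the uneven transfer and antibody recognition that could bias a blot.

I am confident that the measurement matches the claim you intend to put on the tube. Yes, run it as written.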